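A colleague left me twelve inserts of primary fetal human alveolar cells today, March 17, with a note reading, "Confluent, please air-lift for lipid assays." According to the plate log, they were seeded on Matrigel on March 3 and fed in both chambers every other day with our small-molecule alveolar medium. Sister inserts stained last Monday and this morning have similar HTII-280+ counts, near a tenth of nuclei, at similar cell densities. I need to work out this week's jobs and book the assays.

A hasty lift can leave a culture short of type II cells, making its lipid yield a poor guide to what the cells can do. That happens when fetal alveolar cultures meet air just as the sheet closes, around day 3, before the type II population has built up under medium.

These inserts were seeded on March 3, though, so they have already had fourteen days submerged. The staining agrees that the population is established and has leveled off. I have no reason to postpone anything, and another week under liquid could let the numbers fall. The note is right.

I will draw off the apical medium this afternoon and continue feeding the same formulation from below every two to three days. Tomorrow I will check for leakage onto the surface. I will book the assays between March 24 and 31, which gives one to two weeks for maturation. At harvest I will image junctions and measure phosphatidylcholine in homogenates, collecting apical washes first if we also want to know about secretion.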